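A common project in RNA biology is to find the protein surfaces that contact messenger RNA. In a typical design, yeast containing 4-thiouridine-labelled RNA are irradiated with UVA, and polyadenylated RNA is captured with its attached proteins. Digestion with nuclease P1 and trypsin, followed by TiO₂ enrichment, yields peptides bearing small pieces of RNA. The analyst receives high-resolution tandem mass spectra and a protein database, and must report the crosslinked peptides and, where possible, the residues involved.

Always include the mononucleotide diphosphate (C9H12N2O11P2, +385.9916 Da) beside the monophosphate (C9H11N2O8P, +306.0253 Da), however short the adduct list. Both compositions allow for the H₂S lost in crosslinking. Since P1 produces 5′-monophosphates, the second phosphate is easily overlooked, but this form can supply more identifications than any other. Searching for whole dinucleotides does not retrieve them.

Next, survey more widely in a pilot. Add the monophosphate joined to C (+611.0666 Da), U (+612.0506 Da), A (+635.0778 Da) or G (+651.0727 Da), and variants that gain HPO₃ (+79.9663 Da) or keep H₂S (+33.9877 Da). Discard candidates without persuasive spectra, since a longer list produces more chance matches.

Nucleotides break during fragmentation, so specify cleavable adducts. Try remnant sets drawn from the intact adduct, its phosphate-loss products, the base (+94.0167 Da) and complete loss. Select the set yielding the most spectrum matches at 1% false discovery rate.

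Let any amino acid carry the crosslink, and allow two or more missed cleavages. Expect roughly four in five crosslinked peptides to contain an uncut site, and nearly all of those linked through lysine or arginine.

Then establish the position of the second phosphate. Omit protein phosphorylation from the crosslink search, but remember that moving one phosphate from nucleotide to peptide leaves the precursor mass unchanged. Require several fragment ions showing serines, threonines and tyrosines free of phosphate.

Finally, treat a matched sample with lambda phosphatase, which has little activity on nucleotides. Verify in a separate search that ordinary phosphopeptides are largely gone. A nucleotide diphosphate should survive, whereas matches that disappear suggest phosphopeptides. This test supports the class and does not replace fragment evidence for each site.

The diphosphate's origin is unsettled and the evidence for its prevalence is narrow, so tabulate your own adduct frequencies. Other nucleases, other enrichments or phosphatases that attack nucleotides may shift them, and unlabelled RNA crosslinked at 254 nm needs its own list.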